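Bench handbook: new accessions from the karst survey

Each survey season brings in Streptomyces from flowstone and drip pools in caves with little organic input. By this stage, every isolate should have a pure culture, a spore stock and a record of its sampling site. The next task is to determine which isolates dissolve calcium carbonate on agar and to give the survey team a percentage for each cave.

Screen on minimal carbonate agar with no added sugar, and run a glucose version beside it. Glucose favours halos on dilute nutrient agar but can abolish them on minimal medium, so using it everywhere may cost you over half your positives.

1. Combine, per litre, 10 g agar, 2 g CaCO₃, 0.5 g each of L-asparagine and K₂HPO₄, 0.2 g MgSO₄·7H₂O and 0.01 g FeSO₄·7H₂O. Record the nitrogen source, because substituting ammonium salts can cause acidification during growth.
2. Supplement half the batch with 5 g/l glucose to catch the occasional sugar-dependent strain.
3. Inoculate both versions with each isolate and keep them at 28°C for four weeks, with blank plates for comparison.
4. Log colony growth apart from clearing. Never enter a negative from the glucose plate alone, since vigorous growth does not rule out suppression.
5. Tally the isolates positive only without sugar and only with it, because the effect is not established for every cave.
6. Submit percentages for each named medium and for either one. Label the combined figure a minimum estimate of laboratory capacity, since other conditions might reveal more dissolvers.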